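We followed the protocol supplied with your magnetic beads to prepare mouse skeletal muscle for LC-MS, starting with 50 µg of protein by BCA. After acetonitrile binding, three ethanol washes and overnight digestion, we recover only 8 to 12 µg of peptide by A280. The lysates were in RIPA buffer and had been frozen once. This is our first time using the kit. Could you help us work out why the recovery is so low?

Your recovery may be better than it looks. BCA and A280 aren't directly comparable, and even good preparations often return only about half the input. Check with a peptide assay, and run 500 ng by LC-MS. If that looks good, you have plenty.

The likeliest real loss is incomplete binding. Keep acetonitrile at 70% or above and beads at 10:1 to protein by weight, shear viscous DNA, and don't pipette the aggregates.

Next is poor digestion of clumped or overdried beads. Keep them damp, disperse by bath sonication, and shake at 37 °C with 1:25 trypsin/Lys-C at pH 8.

To distinguish these, run a gel of input, dried binding supernatant and digested beads boiled in Laemmli. If only the input shows protein, repeat the BCA with RIPA-matched standards. One freeze is harmless.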